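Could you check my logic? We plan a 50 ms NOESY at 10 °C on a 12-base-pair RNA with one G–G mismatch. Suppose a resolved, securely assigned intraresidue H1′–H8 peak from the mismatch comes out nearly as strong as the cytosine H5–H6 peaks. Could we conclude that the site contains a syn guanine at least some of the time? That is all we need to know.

You would be reading distance from intensity at a site that may switch conformations. Switching can broaden a signal until close protons seem far apart. Opposed guanines often trade syn and anti roles in a Hoogsteen pair, so faint peaks can make both look anti. Resolving that takes N1-methylguanosine trapping and C8 shifts.

That mistake, however, requires an argument from a weak peak, and yours would be strong. Your guanines may well exchange, but broadening cannot boost a 3.7 Å anti contact roughly tenfold to mimic a 2.5 Å syn one. Run the NOESY as planned and, given that result, report that syn is populated.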